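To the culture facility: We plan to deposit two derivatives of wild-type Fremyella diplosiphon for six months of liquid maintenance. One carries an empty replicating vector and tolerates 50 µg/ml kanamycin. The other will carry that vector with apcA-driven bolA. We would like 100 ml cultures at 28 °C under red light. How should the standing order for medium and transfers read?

Your strains share a resistance marker, but in one it travels with a strongly expressed gene whose product is harmful in quantity. Demanding more resistance from such a strain probably enriches for extra plasmid copies, raising the product to lethal levels. Here that product is the shape regulator BolA, and an order written around the control's tolerance would lose the overexpressor.

Please specify 3.5 µg/ml kanamycin as its probable ceiling, rather than 50, with a reserve flask stepped down to 2 µg/ml. We will spin a sample at every transfer and record blue or pink supernatant as lysis. The dose will remain provisional for several subcultures, because early growth can overstate the sustainable dose, by about fourfold in a related mutant host. We will also test plasmid-free cells at both doses. If they survive, we will supply early passages and verify the plasmid frequently, leaving the dose low.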